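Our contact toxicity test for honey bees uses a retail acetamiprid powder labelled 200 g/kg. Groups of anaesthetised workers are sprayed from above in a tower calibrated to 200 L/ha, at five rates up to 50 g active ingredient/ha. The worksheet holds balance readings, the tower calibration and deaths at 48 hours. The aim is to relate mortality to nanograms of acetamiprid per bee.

1. Assay three representative portions of the pack by validated chromatography against a certified standard, checking recovery and agreement. Even sealed products can be a quarter or more above or below the label. That shifts every dose, and neither balance nor tower reveals it. Evidence on how often this happens is limited, so test each pack.

2. Weigh according to the result, so that you reach the intended rate. Product (g) = 1000 × rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × measured content (g/kg)].

3. Analyse a sample of each stirred solution, taken at loading, because settling, degradation and dilution mistakes occur after weighing.

4. Promptly weigh sprayed discs before, during and after the series to catch drift. A deposit of 1 µL/cm² equals 100 L/ha.

5. Report measured concentration (g/L) × measured deposit (L/ha), because this is the rate delivered.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm². This average exposed area varies among products, so a product-specific dose requires residue analysis of extra bees frozen straight after spraying.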